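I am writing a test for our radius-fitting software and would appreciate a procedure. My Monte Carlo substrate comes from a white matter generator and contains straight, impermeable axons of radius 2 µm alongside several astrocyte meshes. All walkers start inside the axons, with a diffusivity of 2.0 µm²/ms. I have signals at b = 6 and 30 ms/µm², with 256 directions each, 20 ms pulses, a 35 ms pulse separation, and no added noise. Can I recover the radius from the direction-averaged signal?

Yes, the ordinary spherical mean fit will do. It becomes hard to interpret when water outside axons, such as that in thick glial processes, remains visible at high b. The radius can then be repeatable but inflated, which is why tissue data merit comparison with a spherical variance estimate. Your walkers all start inside impermeable axons, so the astrocytes contribute no signal.

1. Confirm the pulse regime. The formula needs the pulse duration δ to greatly exceed r²/D₀. Your values are 20 ms and 2 ms, which is adequate. Use your simulated D₀ of 2.0 µm²/ms throughout, overriding any tissue default in the software.

2. Extract the spherical mean, SM. Fit even spherical harmonics through order six to each shell and divide the zeroth-order coefficient by the unweighted signal. Least squares is sufficient because you added no Rician noise.

3. Remove the decay expected of infinitely thin cylinders by forming y = √b·SM for each shell.

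4. Calculate κ = 7γ²G²δ/(48D₀), where γ is the gyromagnetic ratio and G the gradient amplitude. For rectangular pulses with separation Δ, you can substitute γ²G² = b/[δ²(Δ − δ/3)]. Working in micrometers and milliseconds gives κ in µm⁻⁴.

5. Solve r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), with subscript 1 denoting b = 6, and take the fourth root.

6. Check convergence, which deserves most of your effort. At these settings, y should fall by only about 5% between shells, so a 1% error in the ratio moves the radius by roughly 5%. Rerun with fresh seeds, add walkers until the spread is well below your test tolerance, and confirm that a shorter time step leaves the answer stable.

7. Compare the result with 2 µm, allowing a small bias from the long-pulse approximation. If it misses substantially, inspect units, gradient scaling, and wall leakage. Otherwise, accept it as the recovered axon radius.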